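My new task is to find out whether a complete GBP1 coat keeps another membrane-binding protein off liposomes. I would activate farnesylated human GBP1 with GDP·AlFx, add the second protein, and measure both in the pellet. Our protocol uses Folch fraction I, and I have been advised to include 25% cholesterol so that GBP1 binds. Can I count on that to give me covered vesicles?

No, not for full coverage. Adding 25% cholesterol to Folch restores GBP1 binding, but it has not been established that the bound protein forms a continuous coat. My question turns on that difference. If the second protein landed on bare patches, I might wrongly conclude that it gets through a coat.

The lipid that gives stable coats is Avanti porcine brain polar lipid (BPL), so that is my starting material. Plain Folch mostly yields free GBP1 polymers, and since they pellet on their own, a heavy GBP1 band can't assure me of coverage. Not every lab gets the same lipid preference, which means I should see what our bottles produce as I set up.

First I'll extrude BPL and the Folch–cholesterol mixture to 100 nm. I'll put each at 0.5 mg/ml with 10 µM GBP1 in buffer with magnesium, and make a matching tube without vesicles. Next come 200 µM GDP, 300 µM AlCl3 and 10 mM NaF. After 10–15 minutes at room temperature, I'll dilute samples tenfold and take negatively stained grids to the electron microscope.

I want to see a fringe, around 30 nm deep, running all the way around the vesicles. Discs around 60 nm across, single or piled up, are free polymer, and the vesicle-free tube gives me a reference for them. I'll carry that tube into the final assay too, in case the second protein comes down with polymers.

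If both lipids are bare, I'll try fresh lipid provided the vesicle-free tube has polymers, and go back to farnesylation and activation if it has none. If the cholesterol mixture shows unbroken coats, I can use it. If it is patchy or bare while BPL is covered, I'll run the exclusion experiment on BPL, comparing the second protein's binding with and without GBP1.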